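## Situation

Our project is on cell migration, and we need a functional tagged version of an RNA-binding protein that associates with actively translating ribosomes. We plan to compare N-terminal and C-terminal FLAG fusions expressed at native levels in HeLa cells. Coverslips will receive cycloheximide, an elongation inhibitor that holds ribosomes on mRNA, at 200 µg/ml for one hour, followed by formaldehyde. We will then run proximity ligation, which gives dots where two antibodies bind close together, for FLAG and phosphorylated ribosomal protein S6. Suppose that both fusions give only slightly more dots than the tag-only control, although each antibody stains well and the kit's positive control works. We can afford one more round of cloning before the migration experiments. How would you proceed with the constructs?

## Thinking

My first impulse is to blame both tags and spend the last cloning round on an internal one. Both ends could matter, but two different fusions failing alike makes me look at what they share. Good staining argues against absent protein or wholly buried FLAG, and the kit control clears the ligation chemistry. Neither tells me that the association was still there at fixation.

Could phosphorylated S6 be scarce? It stains well, and as far as I know cycloheximide tends to raise that phosphorylation, so I can drop this. Could the epitopes be too far apart? That remains possible if my protein sits well along the mRNA, but then moving the tag would hardly help.

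That leaves the treatment. Cycloheximide earns its place in polysome work by keeping ribosomes on mRNA, usually for a few minutes before lysis. I am asking it to preserve a separate protein's association for an hour in living cells. Holding the ribosome does not hold its partners. If mine is recruited during ongoing elongation, or through a state that stalled ribosomes no longer visit, it could dissociate and never be replaced. Ribosomes and protein would both stain beautifully, and two perfectly functional fusions would give few dots. I don't know this protein's kinetics, so this is a risk, but it fits everything observed. Formaldehyde already provides the trapping, so I can simply leave the drug out.

I will therefore keep both constructs and leave the cloning round unspent. I will repeat the assay on coverslips fixed directly from warm medium, beside the one-hour treatment, with the tag-only control in each condition. Recovery without drug would implicate the pretreatment. Because proximity alone cannot establish function, I will choose between the fusions by whether they rescue depletion of the endogenous protein.

I am confident that the present result cannot condemn either tag, and only moderately confident that omitting cycloheximide will restore the dots. I would clone again only if both fail rescue where the untagged protein succeeds.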